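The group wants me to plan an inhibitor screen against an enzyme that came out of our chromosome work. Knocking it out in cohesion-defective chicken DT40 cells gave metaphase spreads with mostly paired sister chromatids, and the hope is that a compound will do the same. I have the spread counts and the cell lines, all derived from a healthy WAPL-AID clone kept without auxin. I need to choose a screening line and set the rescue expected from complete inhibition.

Both choices depend on how much rescue really belongs to the knockout. WAPL removes cohesin from chromosomes, so having less of it could itself improve cohesion. Attaching a degron can cost a protein something like ninety percent of its abundance before auxin or TIR1 enters the picture. That might barely show in the healthy clone yet transform the mutant, which is why common ancestry does not reassure me.

Before ordering compounds, I'll probe tagged and untagged cells with a WAPL antibody at the same cell cycle stage. I'll also prepare spreads from the cohesion mutant and the double mutant with each form of WAPL, alongside parental and enzyme-only controls. For each form, I'll take the paired fraction in the double minus that in the cohesion mutant, across independent cultures.

The untagged difference is my provisional benchmark for inhibition. If it is substantial, I'll screen in the untagged mutant. If rescue requires the tag, hits might work only alongside altered WAPL, and we should rethink the screen. If the tag changes neither abundance nor phenotypes, our existing line will do.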